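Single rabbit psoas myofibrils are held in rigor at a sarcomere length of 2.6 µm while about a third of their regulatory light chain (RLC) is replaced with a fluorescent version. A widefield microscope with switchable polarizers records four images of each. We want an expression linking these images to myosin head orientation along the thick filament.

Incoming RLC must first reach myosin. Overlap starts 1.3 − 1.1 = 0.2 µm from the M-line (half-sarcomere minus thin filament). Access apparently outweighs loosening by cross-bridge strain, so label density ρ peaks in the exposed proximal P-zone, just as troponin C favors the I-band.

Each probe contributes its orientational order, P2, and the optics convolve (⊗) these contributions with the point spread function (PSF). Normalizing by intensity gives:

observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ].

Therefore, fit zonal ρ from brightness, then P2 from polarization. Labeling patterns differ between laboratories, so test yours against constant ρ.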